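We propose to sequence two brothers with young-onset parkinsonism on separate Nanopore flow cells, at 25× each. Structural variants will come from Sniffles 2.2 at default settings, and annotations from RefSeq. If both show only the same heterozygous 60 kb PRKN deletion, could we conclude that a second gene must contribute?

That inference treats failure to pass a filter as absence, although rigid criteria lose real but imperfect cases. Biochemists who require two proteins each to pull down the other lose true partners, possibly because a tag is buried.

Your criterion applies above 50 kb: central depth must be under about 0.66 of flanking depth, close to a heterozygote's 0.5. Uneven coverage could hide a deletion in both brothers and send you hunting for a needless second gene.

Defaults can get one deletion right while dropping a larger one on the other allele. Please call both genotypes undetermined until you have plotted depth across PRKN and a few flanking megabases. Add a run with `--long-del-coverage 1.5`, validating recovered deletions against depth and junction reads. Assess large gains directly from depth, as tuning and realignment can leave them uncalled.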